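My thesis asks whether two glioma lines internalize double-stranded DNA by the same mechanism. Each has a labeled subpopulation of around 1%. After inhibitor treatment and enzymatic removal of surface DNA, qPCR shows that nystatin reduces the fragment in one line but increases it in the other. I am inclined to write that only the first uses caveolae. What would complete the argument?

Your qPCR signal arises from DNA taken up by the rare competent cells plus any that seeps into drug-damaged neighbors and escapes digestion. Those neighbors are about a hundred times more numerous, so a little injury can outweigh total inhibition. Nystatin could be blocking uptake in both lines while damaging only the second.

Titrate it separately in each line, with fluorescent DNA and an impermeant dye present together. Record the untreated fraction with internal DNA (f), the extra dye-positive fraction after treatment (d), and the DNA brightness of leaky relative to competent cells (k). Your ratio is inflated by approximately kd/f. To detect a halving with k near one, you need d well below 0.5%.

Repeat the qPCR at doses meeting that condition. If none does, sort intact cells or use another drug. Require a second, independent inhibitor to agree before claiming a route in either line.

The damage explanation rests mainly on cytology, and these controls are unproven, so also look for more DNA-positive cells and fluorescence in unrelated channels.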